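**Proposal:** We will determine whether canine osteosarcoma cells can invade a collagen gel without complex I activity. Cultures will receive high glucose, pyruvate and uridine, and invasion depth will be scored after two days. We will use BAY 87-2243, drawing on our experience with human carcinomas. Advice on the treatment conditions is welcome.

**Review:** Many would fear starving the cells, but your supplemented medium supports growth without complex I. My concern is the reliance on experience from another organism, since a familiar exposure can produce an unfamiliar degree of effect. Even two mouse strains reach different body temperatures in the same warm chamber, for reasons still untested, so investigators match the animals' temperatures instead.

Your equivalent of body temperature is respiration. I suspect, without knowing for dog cells, that a human dose could leave some intact, making invasion appear independent of complex I.

Full blockade with this compound can require anything from about 1 to 20 µM in different models. Please titrate across and beyond that range, adopting the lowest dose that removes maximal respiration under FCCP. Basal respiration can vanish too early to guide you. Assess specificity by 72-hour growth of isogenic complex I knockouts, which should match their vehicle controls.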